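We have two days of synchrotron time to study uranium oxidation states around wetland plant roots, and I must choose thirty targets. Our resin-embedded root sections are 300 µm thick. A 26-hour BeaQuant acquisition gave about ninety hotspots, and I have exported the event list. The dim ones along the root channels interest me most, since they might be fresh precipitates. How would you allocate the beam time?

Choose targets by the steadiness of their signal first, or you may spend your shifts measuring empty holes. At 300 µm, root channels may hold surface air pockets that appear as dim hotspots in a gas detector. Neither spectra nor repositioning will reliably eliminate them.

For all ninety spots, plot the fraction of events in each hour, starting from the very first. Keep those that are constant. Set aside those that ramp up for around 4–10 hours and plateau, which suggests a pocket, and those that fade or flicker, which suggests dust or discharge.

Assess noise using χ² = Σ(n − m)²/m, with hourly counts n, mean m, and 25 degrees of freedom. If m is five or less, widen the bins and use their number minus one. Flat spots with scant counts are only reserves.

Compare the positions with electron micrographs, dropping rising spots over cavities. Then spread your thirty targets across bright and dim steady sources, mapping uranium briefly before each spectrum. An empty fluorescence map justifies moving on, although the source may still be real.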